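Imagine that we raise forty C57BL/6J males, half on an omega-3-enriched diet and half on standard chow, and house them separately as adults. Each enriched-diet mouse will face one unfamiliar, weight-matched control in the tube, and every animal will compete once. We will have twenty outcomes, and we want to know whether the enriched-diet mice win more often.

You may recall that separately housed strangers have unstable ranks over a week of tube tests, and steadier ones after resident-intruder encounters. The evidence is limited and labs disagree, so before assigning ranks you would check that yours held for at least four round robins. But notice that each mouse here competes once. Nobody receives a lasting rank, so we need no stable hierarchy, and random winning is simply our null hypothesis. Go ahead and count the enriched-diet wins, then compare that share with one half using an exact binomial test.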